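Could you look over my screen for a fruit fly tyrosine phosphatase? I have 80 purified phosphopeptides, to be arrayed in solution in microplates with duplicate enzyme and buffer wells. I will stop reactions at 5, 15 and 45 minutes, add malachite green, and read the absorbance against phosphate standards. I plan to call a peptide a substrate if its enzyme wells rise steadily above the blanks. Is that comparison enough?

A phosphatase screen can establish only what its readout measures. When the readout is antibody staining of immobilized peptides, a weaker signal means less antibody bound, and the hits remain candidates until someone measures product. Your malachite green assay measures released phosphate from peptides in solution. That is already product formation, so your comparison is enough, and you need no controls for a hidden antibody epitope.

Prepare the standards in your reaction buffer, and keep phosphate out of the buffer and enzyme stock. Include the usual enzyme-only blank, along with a known substrate to show that the preparation is working. For each peptide and time, convert absorbance to phosphate, subtract the matching buffer well, and correct for any phosphate contributed by the enzyme stock. Dilute and reassay any sample that falls above the standard curve.

Then plot released phosphate against time, using the early linear portion if you want to compare rates. Go ahead and report the peptides with a reproducible rise above background as substrates under your assay conditions.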